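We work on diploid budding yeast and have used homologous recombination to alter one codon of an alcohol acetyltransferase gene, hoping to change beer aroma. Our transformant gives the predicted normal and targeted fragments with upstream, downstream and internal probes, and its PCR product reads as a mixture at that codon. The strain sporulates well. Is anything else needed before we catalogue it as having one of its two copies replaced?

You still need to show that the engineered chromosome lost the original codon. If integration produced a tandem duplication reaching past your restriction sites, that chromosome could carry both versions. Your probes and trace would look right, because you expect normal sequence from the homologue anyway. I cannot tell you how likely this is in your strain, but it is easy to check.

1. Sporulate the transformant and dissect tetrads, which separates the homologues. Blot and sequence cultures from all four spores. Clean replacement gives two with only normal sequence and two with only mutant sequence. If the mutant segregants also retain the normal band and codon, there is an extra copy.

2. If spores survive poorly, use digital PCR next to the codon. Divide the transformant's target/reference ratio by that of its two-copy parent and multiply by two. Expect two for replacement and three for a retained copy. Do not estimate this from Sanger peaks.

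3. If either result is abnormal, sequence the genome and inspect depth and junctions, or test another transformant.

For now, catalogue it as "mutation present, replacement unconfirmed".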